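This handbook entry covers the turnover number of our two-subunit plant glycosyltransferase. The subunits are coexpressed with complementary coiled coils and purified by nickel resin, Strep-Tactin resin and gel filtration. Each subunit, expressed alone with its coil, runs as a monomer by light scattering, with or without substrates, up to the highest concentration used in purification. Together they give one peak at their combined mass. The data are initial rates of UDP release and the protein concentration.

A bulk rate sums the contributions of every active species present. That complicates matters when one subunit forms a stable homodimer, which can survive two affinity steps and coelute with the intended pair. Here both subunits stay monomeric alone, so the ordinary calculation applies.

1. Subtract the enzyme-free blank, because background signal would inflate the rate.
2. Convert protein concentration to molarity using the combined mass, since each complex contains one of each chain.
3. Divide the rate at saturating substrates by that molarity, and report it as heterodimer turnover.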